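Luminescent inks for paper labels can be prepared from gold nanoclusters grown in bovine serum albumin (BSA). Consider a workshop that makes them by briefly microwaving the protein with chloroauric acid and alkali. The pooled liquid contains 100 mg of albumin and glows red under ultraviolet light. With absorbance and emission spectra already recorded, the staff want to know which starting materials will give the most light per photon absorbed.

Choose BSA of at least 98% purity that has not been defatted. Purity has the largest effect, but removing fat is counterproductive, because bound fatty acids modestly raise the quantum yield.

For the brightest product, supplement equally pure defatted BSA with six palmitic acid molecules per protein, which improves its yield by about a quarter. The mass needed is 6 × BSA mass × 256/66,400, here 2.3 mg, dissolved in ethanol. Addition works before or immediately after synthesis. The evidence covers one recipe in solution, so check dried labels against unsupplemented ones.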